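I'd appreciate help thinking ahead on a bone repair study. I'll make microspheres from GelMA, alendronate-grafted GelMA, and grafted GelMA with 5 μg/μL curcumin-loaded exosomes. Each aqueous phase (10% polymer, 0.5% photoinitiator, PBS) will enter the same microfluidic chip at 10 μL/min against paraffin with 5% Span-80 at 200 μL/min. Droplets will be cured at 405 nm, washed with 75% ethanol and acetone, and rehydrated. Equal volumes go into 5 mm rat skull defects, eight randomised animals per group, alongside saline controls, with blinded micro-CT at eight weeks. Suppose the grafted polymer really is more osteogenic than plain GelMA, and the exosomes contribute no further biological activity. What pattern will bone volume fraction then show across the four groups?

Let's start with whether we are comparing similar spheres. Grafting or adding exosomes could alter viscosity and interfacial tension, and hence droplet size. But we have the same chip, a 20:1 oil-to-water flow ratio and abundant surfactant, and the exosomes add only 5 mg/mL to 100 mg/mL of polymer. We might expect diameters to differ by roughly 10 to 20%, with a similar change in surface area per implanted volume and little change in packing fraction. We would probably need something nearer a twofold difference to rival a real osteogenic effect, so size is unlikely to reorder the groups.

Next we check curing, because curcumin absorbs at 405 nm and scavenges radicals. If we assume a loading of roughly 1 to 10% by mass, we have about 0.1 to 1.4 mM curcumin against about 17 mM initiator, taking it to be LAP. Across a 100 µm droplet, absorbance would be roughly 0.05 to 0.5. Heavy loading could slow curing, but light still reaches the centre and initiator is in large excess, so an adequate exposure should give comparable gels.

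Then we have the washes. Ethanol and acetone penetrate spheres this small in seconds to minutes, and can disrupt exosome membranes and extract curcumin. That would matter for testing exosome delivery, but we have already assumed that they add no activity. The alendronate is covalently attached and stays with the network, so the difference we care about survives.

We should therefore see the lowest bone volume fraction with saline, since a 5 mm defect heals poorly in eight weeks, probably a modest increase with plain GelMA, and the highest values in the two grafted groups, which should be about equal. That tie would not by itself show that intact curcumin-loaded exosomes are ineffective, given their solvent exposure.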